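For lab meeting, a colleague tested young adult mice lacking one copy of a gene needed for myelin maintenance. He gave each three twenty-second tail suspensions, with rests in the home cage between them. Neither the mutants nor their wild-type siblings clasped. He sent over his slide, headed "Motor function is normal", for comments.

The heading is premature. Subtly affected mice can stay splayed for a couple of minutes before gradually drawing their legs in, and three rested trials cannot be assumed to reveal that. Healthy siblings mostly hold their splay for six minutes.

He should obtain approval to record each mouse for six minutes straight, stopping for distress. A blinded observer should then measure the angle between the legs at 1–2 minutes and, most importantly, at 4–5 minutes, and compare genotypes. Those windows have little validation, so he should also plot angle against time.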